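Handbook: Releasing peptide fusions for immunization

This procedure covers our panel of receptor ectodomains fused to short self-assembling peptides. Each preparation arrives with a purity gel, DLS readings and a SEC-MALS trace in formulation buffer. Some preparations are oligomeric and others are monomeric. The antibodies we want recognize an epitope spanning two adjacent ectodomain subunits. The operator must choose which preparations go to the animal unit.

1. Confirm the goal. Sizing can wrongly reject fusions when the aim is simply a stronger response to epitopes present on a monomer. Here the epitope exists only in an oligomer, so assembly is a proper requirement.

2. Select fractions with the expected oligomer mass by SEC-MALS and a consistent DLS size. Set monomers aside, because they lack the target surface.

3. Verify purity and native binding, since size alone cannot establish correct subunit contacts.

4. Release the passing preparations for immunization as usual.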